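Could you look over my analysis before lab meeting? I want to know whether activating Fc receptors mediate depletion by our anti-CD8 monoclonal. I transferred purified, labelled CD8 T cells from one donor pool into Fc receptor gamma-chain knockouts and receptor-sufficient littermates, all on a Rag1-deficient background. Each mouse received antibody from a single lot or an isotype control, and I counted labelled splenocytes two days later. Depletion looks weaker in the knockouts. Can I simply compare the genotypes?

Your counts arise from two processes: transferred cells settle in the spleen, and the injected antibody marks them for removal. The isotype groups account for the first, so you can estimate the second.

Such comparisons can mislead when an agent must first form complexes with the host's circulating IgG. A knockout may have different amounts or subclasses of IgG, making poor complexes look like a missing effector. Both genotypes then need the same added IgG before challenge. Your recipients, however, are Rag1-deficient and make no antibody, and your monoclonal binds its target directly. There are no host antibody pools to equalise.

Go ahead with the four groups you have. For each treated mouse, calculate depletion as 1 − (labelled cells recovered / mean recovery in isotype controls of that genotype). Report the difference between genotypes with a confidence interval that includes uncertainty in the control means. If depletion is clearly lower in the knockouts, the usual reading holds: your data support a contribution from gamma-chain-dependent receptors at this dose and time.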